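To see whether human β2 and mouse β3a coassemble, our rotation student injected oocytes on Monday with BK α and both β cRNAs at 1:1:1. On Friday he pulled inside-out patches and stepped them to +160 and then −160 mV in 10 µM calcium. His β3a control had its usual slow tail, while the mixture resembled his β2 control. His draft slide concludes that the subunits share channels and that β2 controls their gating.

The conclusion is premature. Equimolar injection gives β2-like currents because β2 has an effective advantage of about fourfold or more, which could hide β3a under either assembly scheme. A healthy control cannot reveal this competition, and gating speed cannot explain it, since β3a inactivates two to three times faster.

He should repeat with α:β2:β3a at 1:1:4, 1:1:8, 1:1:12 and 1:1:24, from common stocks in one batch of oocytes. He should then replace each nominal β2 fraction with s/(s + R), where R is the β3a excess, and fit a single advantage s across all the mixes' trypsin digestion curves before judging mixing against segregation.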